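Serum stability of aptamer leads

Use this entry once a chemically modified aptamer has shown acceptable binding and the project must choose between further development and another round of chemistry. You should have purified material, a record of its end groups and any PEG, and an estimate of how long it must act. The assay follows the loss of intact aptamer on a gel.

1. Plan to run a clinically validated aptamer alongside your lead in at least three separate human sera. The choice of serum can alter half-life by over an order of magnitude, so a fixed pass mark in one pool can discard a good lead or promote a weak one.

2. Match the standard to the lead. Choose similar chemistry, such as the pegaptanib oligonucleotide, with the same PEG status and, where possible, end protection. Unmodified RNA vanishes too fast to serve.

3. Source sera that have not been heat-inactivated, because heating can reduce nuclease activity. Add your planned animal species, which may behave differently from humans.

4. Rank the sera using the standard, and bank the most reactive. It exposes differences that gentle sera conceal.

5. Incubate both molecules in parallel at 37 °C in each serum. Keep concentrations and serum fractions equal so that the rates are comparable.

6. Sample at 0, 5, 15 and 30 minutes and at 1, 2, 4, 8 and 24 hours, since decay may take only minutes. For zero, quench before adding aptamer. Shift the times as needed to bracket each half-life.

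7. Quantify intact material by denaturing PAGE, fit exp(−kt), and take 0.693/k as the half-life. If most remains at the last point, state only a lower bound.

8. Tabulate the lead-to-standard half-life ratio for each serum, because averaging hides the variation. If both stay intact, seek a more reactive serum.

9. Proceed when the ratio reaches one in reactive serum and lifetime in ordinary sera meets the project's need. Redesign consistently inferior leads, as PEG alone is unlikely to rescue them. Repeat marginal results and verify binding after incubation.

10. Treat the verdict as provisional, since supporting evidence is thin and the frequency of reactive sera is unknown. Check additional donors if in doubt. Beating an eye drug does not establish systemic suitability, so measure circulation in vivo. For local delivery, test the relevant fluid.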